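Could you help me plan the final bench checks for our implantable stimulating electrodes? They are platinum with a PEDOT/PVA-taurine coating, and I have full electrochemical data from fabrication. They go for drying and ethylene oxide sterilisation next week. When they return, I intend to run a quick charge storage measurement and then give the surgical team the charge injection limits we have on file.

Add pulse testing when they return, because processing will probably reduce those limits even if charge storage appears unaffected. Aerate and fully rehydrate the same electrodes. Using your original charge-balanced biphasic waveform, find the current giving −0.6 V against Ag/AgCl at the cathodic phase's end, after subtracting access voltage. Multiply by phase width and divide by geometric area. Give the surgeons this baseline, and have them recheck polarisation in tissue. Little evidence exists on the size of the drop, so compare each electrode with its own fabrication record.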